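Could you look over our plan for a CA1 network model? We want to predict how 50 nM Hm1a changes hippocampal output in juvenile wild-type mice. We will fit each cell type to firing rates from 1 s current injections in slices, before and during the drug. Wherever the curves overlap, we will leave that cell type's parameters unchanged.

That rule could leave a real excitatory effect out of your model. Pyramidal firing curves can overlap even though Hm1a roughly halves the synaptic stimulus these cells need, with inhibition intact.

Collect two more fitting targets per cell type. Set Schaffer collateral stimulation to about 50% spike probability and remeasure at that same strength in the drug, tracking the field EPSP, which can grow. Then compare thresholds from 10 ms rheobase pulses given before and during treatment. Subtract time-matched vehicle changes, and require the model to reproduce both group results.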